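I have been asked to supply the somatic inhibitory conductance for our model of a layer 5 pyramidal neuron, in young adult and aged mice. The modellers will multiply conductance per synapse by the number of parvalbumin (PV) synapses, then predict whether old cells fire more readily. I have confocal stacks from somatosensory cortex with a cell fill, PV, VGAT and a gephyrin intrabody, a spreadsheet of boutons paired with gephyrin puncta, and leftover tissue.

The prediction rests on the synapse count, and the spreadsheet cannot supply it. Around a fifth to a third of real somatic inhibitory synapses show no gephyrin, and with an intrabody some 60% of apposed PV boutons may appear bare. Undetected gephyrin does not mean silence. I would be omitting mainly small synapses, and if ageing lowers gephyrin, the model could predict disinhibition that never happens.

Nor can I scale the numbers up, because the missing share varies between cells. Using every touching bouton would include bystanders.

So I will add GABA-A α1 staining to the leftover tissue. Without viewing gephyrin, I will find PV/VGAT boutons on each soma, expecting about 125, and test several size cutoffs. I will keep those with α1 between bouton and soma, calibrating distances against shifted channels, and score gephyrin last. The modellers get the receptor-confirmed count, with appositions and gephyrin fractions alongside.

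Findings differ between labs and ageing needs its own calibration, so I will check negative contacts by array tomography at both ages before calling these counts absolute.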